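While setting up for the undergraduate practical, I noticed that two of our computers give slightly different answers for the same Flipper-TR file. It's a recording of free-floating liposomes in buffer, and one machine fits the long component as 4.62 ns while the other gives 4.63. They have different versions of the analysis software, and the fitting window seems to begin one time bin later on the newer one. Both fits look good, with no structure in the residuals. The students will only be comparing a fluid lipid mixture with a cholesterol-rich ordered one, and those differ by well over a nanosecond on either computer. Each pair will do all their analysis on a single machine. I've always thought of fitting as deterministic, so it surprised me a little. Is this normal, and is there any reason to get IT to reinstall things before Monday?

Yes, this is normal, and there's no reason to have anything reinstalled. A difference of 0.01 ns is about 0.2% of the lifetime, and less than a hundredth of the effect your students will measure.

Fitting is deterministic in the sense that the same data, settings and algorithm give the same answer. Your two machines are fitting slightly different data, because one starts a bin later. The early bins carry a lot of information about the short component, and the two components trade off against each other, so the long one shifts a little too. Rounding can also make a smaller gap look like 0.01 ns.

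With clean residuals and each pair staying on one machine, the practical is ready for Monday. Just have students note their software version and fitting window, and quote approximate values on any answer sheet, such as 4.6 ns for this file.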